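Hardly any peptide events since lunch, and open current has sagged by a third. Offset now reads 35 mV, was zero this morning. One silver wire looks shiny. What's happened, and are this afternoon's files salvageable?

The shiny wire has almost certainly lost its silver chloride coating, so it's polarising and the pore sees less voltage than you set. That explains both the lower current and the scarce events.

Clean both wires, stand them in household bleach for 15 to 30 minutes until evenly dark, and rinse well. In fresh buffer with no membrane, the offset should hold within a millivolt or two. If it drifts, replace the wires and any salt bridges. Rezeroing alone won't last.

Don't use this afternoon's files for event rates or dwell times, because the true voltage was drifting and subtracting 35 mV won't correct that. Fractional blockades may serve qualitatively. Plot open current against time and keep everything before it falls about 5% below the morning value.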